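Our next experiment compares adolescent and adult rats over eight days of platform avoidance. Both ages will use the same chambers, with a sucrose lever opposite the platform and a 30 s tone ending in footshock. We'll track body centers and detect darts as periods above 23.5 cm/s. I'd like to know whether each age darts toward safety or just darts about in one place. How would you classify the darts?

I would first separate the event that you detect from the behavior that you want to describe. A threshold shows a gradual process much as the sea shows an island: you see what stands above the line, and little of how far the base extends.

Rats gather speed before they reach your cutoff and shed it before they halt. The detected portion can be only several centimeters long, and can omit the lever, the platform or both. Labels based on it undercount crossings. If the ages hit top speed at different points on the same route, you could report that one flees while the other stays put.

Classify the movement that contains the dart, because a single-zone dart doesn't show that the rat remained there. Join detections under 0.8 s apart, then add 1 s of track before and after. Label both the dart and this longer path as platform, lever, both or neither, and call it a lever-to-safety trip only when the lever comes first. Flag windows that overlap a shock or another dart. Check the age comparison again with 0.5 and 2 s added, and report both labelings, one for where the rats are fast and one for the route they take.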